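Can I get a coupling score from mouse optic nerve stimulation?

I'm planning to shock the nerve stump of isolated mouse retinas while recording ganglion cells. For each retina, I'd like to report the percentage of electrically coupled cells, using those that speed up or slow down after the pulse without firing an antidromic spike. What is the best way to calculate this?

The tempting calculation pools all those responders, but lacking an antidromic spike doesn't prove network input. In salamander, gap-junction block usually eliminates the slowing while the brief speeding persists. Mouse retina shows both phases, but their drug sensitivity is unsettled, so test yours.

Record the same cells before and during 100 µM meclofenamic acid, scoring increases and decreases separately. If the slowing persists, verify the block independently. Report two percentages, and consider coupling for a phase only if it disappears while spontaneous firing and the retina's antidromic responses remain.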